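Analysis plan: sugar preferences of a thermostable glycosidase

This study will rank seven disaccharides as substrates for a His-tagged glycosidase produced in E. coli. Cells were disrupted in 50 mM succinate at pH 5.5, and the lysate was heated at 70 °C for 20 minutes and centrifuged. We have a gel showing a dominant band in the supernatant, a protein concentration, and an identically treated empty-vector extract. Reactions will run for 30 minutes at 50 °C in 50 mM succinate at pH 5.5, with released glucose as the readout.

A hasty ranking can label good substrates as inactive if the enzyme has fallen out of solution. That risk arises when a preparation is heat-enriched at neutral pH and then moved into acid, although the evidence comes from only one reductase. The remedy in that case is unheated metal-affinity purification, with elution at pH 7.4 and acidification at reaction assembly.

Our extract was made, heated and clarified at pH 5.5 in the assay buffer itself. The gel therefore already shows enzyme that is soluble at the working pH, and no acid shift lies ahead. We will use the heated supernatant as planned.

As a routine pilot, we will hold one aliquot at assay concentration for 30 minutes at 50 °C, spin it, compare supernatant and pellet by SDS-PAGE, and confirm hydrolysis of a known substrate. We will then assay each disaccharide in triplicate at equal enzyme and substrate concentrations. After subtracting the empty-vector background, we will rank the sugars by hydrolysis rate within the linear range, allowing for those that release two glucose molecules.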